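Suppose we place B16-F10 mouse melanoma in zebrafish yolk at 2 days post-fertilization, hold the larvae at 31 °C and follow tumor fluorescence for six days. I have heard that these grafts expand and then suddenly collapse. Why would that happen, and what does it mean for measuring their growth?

Each image records cells gained minus cells lost. B16 gains for three days, then falls sharply, so final/initial = (peak/initial) × (final/peak) blends growth with persistence. Separating those factors requires daily images.

Dexamethasone prevents the fall, so a drug-sensitive process drives it. Host immunity is likely but unproven, since the drug might support tumor cells directly.

Because labs get differing results, pilot yolk against the perivitelline space, splitting the ratio only if a peak appears. To hold yolk grafts beyond day 3, give a tolerated dexamethasone dose alongside a vehicle control.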